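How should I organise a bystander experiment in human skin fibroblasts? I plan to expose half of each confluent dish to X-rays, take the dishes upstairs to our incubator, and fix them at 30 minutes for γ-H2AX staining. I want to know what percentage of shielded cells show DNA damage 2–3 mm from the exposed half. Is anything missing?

Shielded cells acquire bystander foci in response to signals from irradiated neighbours, so your readout is still developing on the stairs. In confluent brain endothelial cultures, moving dishes lowers distant counts relative to the field border at 30 minutes. Nobody can promise that fibroblasts do the same, but test the trip before relying on it. Carrying unirradiated shams along is insufficient, since they have no radiation response to lose.

1. Set up carried and still dishes, each with shams, in at least three independent runs. Fix the still ones where they were irradiated.
2. Match medium, temperature, pH and fixation time.
3. Choose an acceptable difference beforehand.
4. Score the percentage of positive nuclei in your 2–3 mm band blind, and subtract the matching sham. Do not divide by border values.

If both groups clearly exceed their shams and agree within your margin, go upstairs the same way every time. If they differ, drop the trip or report the bias. With any other outcome, keep dishes warm and motionless until fixed.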